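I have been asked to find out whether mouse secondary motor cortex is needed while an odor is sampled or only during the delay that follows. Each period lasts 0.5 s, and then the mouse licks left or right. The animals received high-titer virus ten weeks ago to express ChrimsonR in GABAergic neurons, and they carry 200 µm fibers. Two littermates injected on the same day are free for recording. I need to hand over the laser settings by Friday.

Ordinarily I would copy 40 Hz from a channelrhodopsin-2 protocol, but that could keep cortex suppressed into the delay, making a memory deficit look like a sampling deficit. Spacing pulses by opsin and GABA-A decay times is no safer, because the circuit can recover much more slowly. A taper addresses rebound and may leave this untouched.

I will start at 10 Hz, with 2 ms pulses of 635 nm light at 2 mW from the patch cable tip. Those values rest on little evidence, so I will check them in the awake littermates with an optrode. At 5, 10, 20 and 40 Hz, I need about 20 repeats of a 4 s baseline, a 0.5 s train and several seconds of recovery.

For suppressed units, I will calculate 1 − (train firing rate / baseline firing rate), then inspect rebound and recovery time. I want the lowest rate that silences almost completely and releases cortex early in the delay. Spikes between pulses mean going faster, and lingering inhibition means going slower. If no rate works, I will vary power and pulse width.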